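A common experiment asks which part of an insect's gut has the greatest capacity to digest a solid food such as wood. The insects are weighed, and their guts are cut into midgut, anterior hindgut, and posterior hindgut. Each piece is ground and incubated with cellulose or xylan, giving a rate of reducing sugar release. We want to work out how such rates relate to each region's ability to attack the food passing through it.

A ground segment yields H = L + W, where L is luminal activity and W is wall activity. Solid food stays in the lumen, enclosed in the midgut by the peritrophic membrane, so L is the quantity we need. Wall enzymes probably finish off soluble fragments.

Define the luminal share as f = L / (L + W). Then:

H(midgut) / H(hindgut) = [L(midgut) / L(hindgut)] × [f(hindgut) / f(midgut)].

Ground segments therefore give the right ratio only when the shares match. If hindgut activity is nearly all luminal and only a fifth of midgut activity is, the ratio is inflated about fivefold, enough to reverse a ranking. Dividing by body mass leaves that factor intact, so L must be isolated physically.

1. Weigh the insects, pooling two if needed. Put each segment in about 100 µL of cold buffer at its luminal pH.
2. Open it lengthwise, including any peritrophic membrane, and rinse without scraping.
3. Collect fluid and all particles in one tube and the wall in another. Only then sonicate.
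4. Spin at 20,000 × g for 10 minutes at 4°C and save the supernatant.
5. Because particles retain enzymes, wash the pellet with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and clarify.
6. Assay both extracts at the regional pH against matching blanks.
7. For each, calculate (µmol reducing sugar per minute) × (extract volume / assayed volume) / (pooled body mass in grams).
8. Sum the two extracts, then the hindgut compartments. Compare luminal totals within replicates, and also report each compartment and wall.

Check that L + W roughly matches H from additional animals, since a shortfall suggests handling losses. Evidence for reversal is thin, and shares differ among species, so calculate f for yours. The result describes capacity on the chosen substrate. Actual digestion also depends on retention time.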